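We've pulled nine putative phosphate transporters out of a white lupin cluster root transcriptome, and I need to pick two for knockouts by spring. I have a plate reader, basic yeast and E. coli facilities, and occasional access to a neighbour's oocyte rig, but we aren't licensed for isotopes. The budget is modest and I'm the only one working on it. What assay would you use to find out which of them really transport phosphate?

I would use growth complementation in yeast, then confirm the best candidates by measuring phosphate depletion from the medium. Both are cheap, need no isotopes and suit your plate reader.

Request EY917, which lacks five phosphate transporters and survives on galactose through a GAL1-driven PHO84. On glucose, growth depends on your gene. Clone all nine untagged into a URA3 vector with a constitutive promoter such as GPD or ADH1, avoiding GAL vectors like pYES2. Include empty vector and PHO84 controls, and recover transformants on galactose.

Wash three transformants per construct and starve them in phosphate-free glucose medium for four to six hours to run down their reserves. Spot tenfold dilutions from OD600 1 onto glucose plates with 0, 0.1, 1 and 10 mM phosphate, buffered to pH 5.5 with 25 mM MES. Use agarose, since agar can carry phosphate, and score after three to six days at 30°C. Pour a matched set with 1 mM glycerol-3-phosphate, added filter-sterilised after cooling. It supports basal growth and may reveal transporters too weak to feed the cell alone. Read these at about three days, counting only an advantage over empty vector that depends on added phosphate. Follow up with growth curves from OD 0.05, and retry negatives at pH 4.5.

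For confirmation, suspend starved cells at OD 1 to 2 in the same buffer with 2% glucose and 50 µM phosphate. Sample over an hour or two, spin out the cells and assay the supernatant with malachite green against standards and empty vector. Use disposable plastic, because detergent residue can swamp the signal.

Plant transporters often perform poorly in yeast, so a negative doesn't exclude one. Save the oocyte rig for two or three promising failures, comparing phosphate-induced currents with water-injected controls, though these currents can be small. Any PHO1 family members are likely exporters and could be missed by this screen.

Meanwhile, check expression by qPCR and choose the two working transporters most strongly expressed in phosphate-starved cluster roots, favouring those that rescue on phosphate alone and watching for close paralogues that could mask a knockout. Allow two to three months, and design your guides while the screen runs.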